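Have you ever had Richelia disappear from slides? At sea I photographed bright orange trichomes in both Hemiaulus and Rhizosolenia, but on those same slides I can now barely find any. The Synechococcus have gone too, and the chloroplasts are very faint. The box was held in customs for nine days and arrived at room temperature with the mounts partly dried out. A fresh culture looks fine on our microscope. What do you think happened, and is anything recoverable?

Most likely the pigments degraded during those warm days and the Richelia are still there. They and Synechococcus both owe their orange fluorescence to phycoerythrin, which tolerates warmth and drying poorly, and the faint chloroplasts fit too. Your culture largely clears the microscope, provided it contains phycoerythrin, since chlorophyll alone wouldn't test that channel.

The fluorescence is unlikely to return, but some information is recoverable.

1. Freeze the slides dark at −20 °C, and experiment first on one you photographed at sea.
2. Add fresh mountant at the coverslip edge, then try green excitation with long exposures. Any improvement from remounting means that drying was hiding some signal.
3. Look for trichomes with terminal heterocysts at 400× in phase contrast or DIC. Finding them confirms pigment loss. This works much better in Rhizosolenia than in Hemiaulus.
4. Try DAPI at about 1 µg/mL, which may reveal the chains of cells.

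Host counts should still be usable, but treat symbiont counts as minima and blank slides as missing data. Fall back on your photographs, or on nifH qPCR if you kept DNA filters.

Next time, count or photograph set fields at sea, seal the coverslips, and ship on dry ice with a courier who replenishes it in customs. Leave duplicates frozen until the first box arrives.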